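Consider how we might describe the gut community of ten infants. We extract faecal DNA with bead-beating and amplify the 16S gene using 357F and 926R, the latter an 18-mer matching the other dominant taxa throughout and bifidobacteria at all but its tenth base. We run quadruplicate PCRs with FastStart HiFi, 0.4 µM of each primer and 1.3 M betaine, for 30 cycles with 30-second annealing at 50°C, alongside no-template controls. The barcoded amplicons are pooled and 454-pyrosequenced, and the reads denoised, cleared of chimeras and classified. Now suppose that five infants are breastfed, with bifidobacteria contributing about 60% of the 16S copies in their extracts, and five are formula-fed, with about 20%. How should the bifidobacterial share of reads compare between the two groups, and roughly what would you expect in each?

The key is how well 926R primes on bifidobacteria. A central mismatch is often tolerated, and 50°C sounds permissive, but this primer is short and AT-rich, with a matched melting temperature only roughly in the low to mid 50s. The mismatch could cost roughly 5–10°C and leaves just eight weakly pairing bases on its 3′ side. Betaine is unlikely to rescue that binding. Matched templates should therefore prime adequately while bifidobacterial ones mostly fail.

Once extended, the primer creates a matching site for later copies, so the penalty doesn't compound over all 30 cycles. However, the initial handicap persists, and pooling quadruplicates simply reproduces it. Even a twofold handicap would turn 60% and 20% into 43% and 11%, and here tenfold or worse is plausible.

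I would expect severe under-representation in both groups. As rough illustrations, a tenfold handicap gives 13% in breastfed and 2.4% in formula-fed infants, while a hundredfold one gives 1.5% and 0.25%. Breastfed infants should still rank higher, but bifidobacteria will look minor, and the difference may become hard to see. Make the tenth base degenerate (C/T) and check recovery with a mock community, which would also measure the original bias.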